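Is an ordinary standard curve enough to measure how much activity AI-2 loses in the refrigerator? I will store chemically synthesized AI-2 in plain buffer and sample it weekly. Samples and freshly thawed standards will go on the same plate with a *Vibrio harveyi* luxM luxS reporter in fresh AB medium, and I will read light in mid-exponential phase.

Yes, a standard curve suits this job.

The time to worry is when samples contain HAI-1. In at least one strain of this genotype, exponentially growing cells barely glow with HAI-1 alone, although it about doubles their light at low AI-2. Not every lab sees that behavior, so someone assaying mixtures would need to try the signals separately and combined. Otherwise, they might count the boost as extra AI-2.

Your samples are synthetic AI-2 in buffer, and the luxM mutation prevents the reporter from making HAI-1. Nothing on the plate supplies it, and AI-2 by itself gives plenty of light.

Prepare a dilution series of the standard in the storage buffer, include a buffer blank, and add equal volumes to all wells. Run several dilutions of each stored sample so that some fall on the rising part of the curve. Read light per OD600 at the same growth stage each week. Then interpolate, multiply by the dilution factor, and report the remaining activity as a percentage of the starting value.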